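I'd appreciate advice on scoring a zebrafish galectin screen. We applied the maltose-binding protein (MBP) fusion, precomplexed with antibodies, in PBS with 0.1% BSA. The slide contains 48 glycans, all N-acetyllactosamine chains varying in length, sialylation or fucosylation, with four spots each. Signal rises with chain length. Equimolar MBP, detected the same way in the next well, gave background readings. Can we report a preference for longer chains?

Every glycan on your slide is built on N-acetyllactosamine, so none is a ligand for MBP. The tag causes false positives when an array carries starch fragments or related α-glucans. On those slides, even 10 mM maltose can leave the longer maltodextrins bright, and the tighter-binding maltotriose is the better competitor. Your panel offers the tag no such target, and your blank MBP well agrees. Keep your buffer and score the data you have.

Subtract local background, inspect the images for damaged spots, and calculate the mean and spread for each glycan. Accept those that are positive in all four replicates and negative with MBP alone. Then compare lengths among chains with the same terminal groups, so that sialylation or fucosylation does not confound the trend. Check that the compared glycans were printed at the same concentration and that the brightest spots are within the scanner's range.

If the trend holds, report that the galectin prefers longer chains on this array. A protein dilution series would help establish the ranking.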